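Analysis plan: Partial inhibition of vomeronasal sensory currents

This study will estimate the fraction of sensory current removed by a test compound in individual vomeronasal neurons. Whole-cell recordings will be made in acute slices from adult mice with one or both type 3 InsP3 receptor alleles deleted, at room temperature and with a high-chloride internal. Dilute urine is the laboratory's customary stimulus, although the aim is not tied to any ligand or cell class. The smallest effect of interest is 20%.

The first-choice stimulus will be 10 nM 17β-estradiol 3,17-disulfate (E1050), applied to apical neurons at −70 mV. Responsive cells produce several hundred picoamperes. Urine at 1:100 produces about 3 pA, which would make the target effect smaller than 1 pA.

Screening time will be reserved, as E1050 responders could be less common than the roughly 40% of neurons activated by urine. In a qualifying stage, cells will receive vehicle followed by about five focal 5 s pulses, initially separated by 4 min. We will tabulate hit rate, amplitude, rundown and the trial-to-trial coefficient of variation (CV). Provided pulses are independent and show no drift, the number per condition, n, will be set to bring CV × √(2/n) below about 0.07.

The outcome will be 1 − I(drug)/I(control), computed within cells because amplitudes differ widely, with washout recovery required. If responders are too few or fade, we will try averaged urine responses at −100 mV, where they are about fivefold larger. Otherwise, compound testing will begin with E1050.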